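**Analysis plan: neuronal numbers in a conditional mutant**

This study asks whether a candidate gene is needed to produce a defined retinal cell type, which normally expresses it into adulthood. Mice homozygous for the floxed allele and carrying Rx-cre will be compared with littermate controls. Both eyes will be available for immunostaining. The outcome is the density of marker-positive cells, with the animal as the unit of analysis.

The primary endpoint will be nasal density relative to controls at matching eccentricity. Rx-cre deletion may be complete there but mosaic elsewhere, so dorsoventral sampling would risk underestimating loss. As evidence for this distribution is slight, target-protein staining of oriented wholemounts will confirm or redefine the primary region before counting. Eyes will be marked in situ, logged by side and sectioned nasotemporally through the optic disc. Temporal densities will be tabulated separately. Residual cells will be co-stained for the target and classified as having escaped deletion if positive, or persisting without it if negative.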